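A jar labelled fucoidan, a seaweed polysaccharide, can hold a powder whose sugar analysis shows only mannitol. It still gives carbohydrate bands in an infrared spectrum, so an unwary buyer may describe its properties as those of fucoidan.

A virus stock can mislead more subtly. It may grow poorly beside another at an equal infectious dose, probably because it contains uncounted defective particles, and the strain gets called unfit. Both errors turn a fact about one supply into a claim about everything bearing its name.

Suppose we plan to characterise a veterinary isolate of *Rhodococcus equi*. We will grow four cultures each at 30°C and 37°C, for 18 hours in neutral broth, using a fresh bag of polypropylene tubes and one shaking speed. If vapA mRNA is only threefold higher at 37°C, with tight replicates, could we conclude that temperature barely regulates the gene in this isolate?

Notice that every replicate draws on the same supply, whose oddities would never appear in the error bars. Our bag of tubes is as unexamined as that jar or that stock, although the mechanism here is unknown. Certain plastic lots raise vapA mRNA at 30°C about 70-fold over glass, while others of the same product don't. That is enough to reduce a normal response to threefold, so we could be blaming the isolate for its container.

Before concluding anything, grow starters and at least three independent cultures per temperature in glass. Put several tubes from the bag beside them at 30°C, with matching fill and shaking. If glass restores a contrast on the order of a hundredfold and the plastic cultures read high, reject that lot and report the response against the glass baseline.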